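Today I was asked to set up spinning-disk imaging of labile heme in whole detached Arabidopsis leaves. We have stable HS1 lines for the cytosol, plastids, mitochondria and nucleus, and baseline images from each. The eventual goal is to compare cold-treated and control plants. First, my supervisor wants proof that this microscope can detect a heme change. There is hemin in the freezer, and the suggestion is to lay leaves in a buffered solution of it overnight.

I need a treatment that changes heme inside the cells, or I could blame the microscope unfairly. Hemin without surfactant can fail to shift even a cytosolic sensor, presumably through poor entry. That evidence is limited to Nicotiana benthamiana discs, and labs disagree, so I will check a few hemin-treated leaves alongside my real controls.

Those controls will use the biosynthetic pathway. I will feed 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours without light. The extra heme should quench EGFP. Separate leaves will spend 24 hours on 0, 125, 250 or 500 µM gabaculine to cut heme production, with higher doses if necessary.

Using leaves of one age, I will sum each channel within a region, take EGFP/mKATE2 and divide by that line's mock ratio. I am looking for values below 1 with the precursor and above 1 with gabaculine in cytosol, plastids and mitochondria. I will skip the nuclear line, which should hardly change. These numbers will describe relative shifts, without giving concentrations.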